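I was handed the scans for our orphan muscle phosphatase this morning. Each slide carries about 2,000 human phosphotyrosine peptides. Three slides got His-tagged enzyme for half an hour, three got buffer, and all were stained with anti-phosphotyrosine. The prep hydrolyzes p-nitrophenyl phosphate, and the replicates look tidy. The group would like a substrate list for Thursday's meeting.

I should bring a list labeled "candidates" and request controls before naming any substrate. I can rank well-stained spots by 1 − (treated / buffer), but enzyme parked on a peptide would score just like phosphate removal. So might a contaminant. Neither tidy replicates nor generic activity excludes those explanations.

Does the fading need catalysis? I need the catalytic mutant at matched concentration, and it could well produce the longer list. I won't simply subtract the overlap, because cysteine mutants can hold on to true substrates. Separate runs with 100 µM orthovanadate and 600 µM soluble phosphopeptide should protect spots, though both can block binding too.

Is protein left behind? I'll probe for the enzyme, and strip other treated and buffer slides before staining (6 M then 3 M urea, 20 minutes each, then water). Returning signal would mean masking.

Does product form? This matters most. I'll run soluble top hits, a random non-hit and a known substrate, quench timed samples with 1% trifluoroacetic acid, and measure both forms by HPLC.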